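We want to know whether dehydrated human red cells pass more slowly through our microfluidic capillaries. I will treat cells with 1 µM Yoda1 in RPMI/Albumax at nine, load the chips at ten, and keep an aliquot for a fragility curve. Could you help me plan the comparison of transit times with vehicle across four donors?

Move the main chip runs to three that afternoon and nine the next morning. In this medium, your dose needs roughly 6 hours to dehydrate cells measurably, and fragility should match vehicle for about the first 3. Slower transit at ten could simply reflect early shape changes.

At every run, measure the tonicity giving half-maximal lysis, and relate transit to dehydration only where that value falls below donor-matched vehicle. Include a 30-minute treatment in saline containing 2 mM calcium to verify drug activity. Pilot one donor first, because this timing is only thinly documented.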